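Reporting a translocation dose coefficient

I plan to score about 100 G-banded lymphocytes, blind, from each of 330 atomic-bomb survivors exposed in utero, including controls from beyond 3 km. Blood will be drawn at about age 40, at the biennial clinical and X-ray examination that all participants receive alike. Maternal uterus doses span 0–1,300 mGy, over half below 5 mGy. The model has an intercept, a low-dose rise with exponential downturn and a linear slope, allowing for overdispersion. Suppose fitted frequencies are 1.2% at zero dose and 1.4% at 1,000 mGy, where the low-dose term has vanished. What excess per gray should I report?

With the low-dose term gone at 1,000 mGy, the rise above the intercept belongs to the linear slope: (1.4% − 1.2%) ÷ 1 Gy.

Could decades of diagnostic X-rays account for so small a rise? Everyone receives the same examinations, so those add to the intercept, and only extra imaging that tracks bomb dose could bias the slope. At roughly 2–3 translocations per 100 cells per gray for low-dose adult exposure, producing 0.2 percentage points would take around 70–100 mGy of additional marrow dose. That means hundreds of chest films or perhaps a dozen or more barium studies per person, averaged across the high-dose group and beyond what controls received. Such an imbalance is implausible by age 40, so the subtraction stands.

Report an excess of **0.2 percentage points per gray of maternal uterus dose, or 2 translocations per 1,000 cells per gray**, with its overdispersion-adjusted confidence interval.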